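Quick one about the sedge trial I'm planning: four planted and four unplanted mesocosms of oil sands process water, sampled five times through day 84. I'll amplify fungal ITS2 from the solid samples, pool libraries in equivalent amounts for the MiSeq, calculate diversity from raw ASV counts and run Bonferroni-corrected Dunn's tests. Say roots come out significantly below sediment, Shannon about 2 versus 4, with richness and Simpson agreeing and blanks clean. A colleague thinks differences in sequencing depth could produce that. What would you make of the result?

Your colleague is right that deeper sequencing finds more rare variants, and equal pooling won't give you identical read counts. Roots could also lose some usable reads if the primers amplify sedge DNA. The question is whether that could open a gap as large as yours.

Observed richness is sensitive to depth, but Shannon depends mostly on the common and moderately common variants, and it usually levels off within a few thousand reads. Simpson is governed by the dominant variants and settles sooner still. Shannon values of 2 and 4, using natural logs, correspond to about 7 and 55 equally abundant types. To make a community like your sediment score 2 through undersampling alone, you would have to cut it to roughly ten reads. MiSeq libraries normally yield thousands to tens of thousands, and at those depths even a severalfold imbalance would typically shift Shannon by about a tenth of a unit or less. Depth could alter the exact size of the richness gap, but it wouldn't give you that Shannon difference with Simpson agreeing.

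The direction also makes biological sense, since roots admit a limited set of colonisers while sediment collects spores and DNA from many sources.

I would take the result as real. The sedge roots carry a much less diverse fungal community than the sediment, with a few taxa dominating.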